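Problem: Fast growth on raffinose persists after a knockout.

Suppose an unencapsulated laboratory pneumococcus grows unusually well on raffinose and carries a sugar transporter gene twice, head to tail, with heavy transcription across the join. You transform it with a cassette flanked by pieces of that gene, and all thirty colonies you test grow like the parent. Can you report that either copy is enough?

Not yet, because all thirty may be the same knockout. At the pneumococcal patA duplication, a cassette matching both copies can be recovered in the first copy every time, while the more highly expressed second copy maintains the phenotype. The reason for that skew is unknown. At your locus it is a risk to check.

1. Take about a dozen colonies from several independent transformations.
2. Locate every insertion by copy-specific PCR, pairing a cassette primer with one unique to each copy's position. This is the deciding step.
3. Amplify the junction, and run the parent as a control throughout. Discard clones lacking the junction or disrupted in both copies.

If both single knockouts turn up, compare independent clones of each on raffinose. If only first-copy insertions appear, a homology arm anchored in sequence unique to the second position is the first thing to try, although it is unproven and cannot rescue a toxic insertion. Until you have that mutant, report only that the first copy is dispensable.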